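Dear student,

How far would you trust a negative control? Immunologists have a mutant of the chaperone TAPBPR that cannot bind its folded partner. Overexpressed inside cells, it nevertheless restores that partner to the surface, probably by helping molecules that are still folding. Its inactivity holds only in certain settings.

Researchers studying reaching ask volunteers to drop a deliberate aiming strategy so that unconscious learning can be measured. A fraction probably lingers, enough to mimic improvement when the strategy is large. In both fields, something supposedly eliminated can still shape the result.

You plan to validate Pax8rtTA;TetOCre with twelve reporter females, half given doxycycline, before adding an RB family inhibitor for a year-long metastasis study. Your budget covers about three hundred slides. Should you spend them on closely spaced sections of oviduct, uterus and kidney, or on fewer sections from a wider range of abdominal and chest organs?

The narrower survey tests silence only where you expect activity, whereas a remnant matters most wherever the response to it is strongest. A clean oviduct, like that failed binding, speaks for one setting. And unlike lingering aim, recombination is permanent and passes to daughter cells. Your driver happens to recombine in thymic epithelium without doxycycline, and RB family inactivation then enlarges the thymus fatally within about two months. The first survey would miss this entirely.

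Take the wider one, choosing organs by where RB loss could cause disease. Above all, section the untreated thymi and score labeling among EpCAM-positive cells. If they are labeled, pilot the real genotype. Should overgrowth appear, lowering doxycycline cannot help, so validate an Ovgp1-based driver or graft organoids recombined in culture.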